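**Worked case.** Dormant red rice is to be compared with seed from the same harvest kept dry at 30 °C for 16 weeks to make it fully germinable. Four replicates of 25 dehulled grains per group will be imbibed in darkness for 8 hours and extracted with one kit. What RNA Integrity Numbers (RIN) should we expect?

The handling matches only for the final hours. Organisms retain states acquired earlier, so a uniform assay can still reflect unequal pasts. For unknown reasons, a probiotic bacterium that serum kills after growth in rich broth can multiply in serum after growth in minimal medium.

Here the unequal past is warm storage, which probably damages RNA. Predicting equal quality from good germination would overrate the stored seeds.

Expect RIN 8–9 from dormant grains and about 6–7 from afterripened ones, since early imbibition does not erase the difference. Confirm this with a side-by-side pilot, arrange for the sequencing facility to accept values near 6, and use one tolerant library method throughout. Treat the gap as a treatment effect confounded with dormancy: simply adjusting for RIN can remove real signal.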